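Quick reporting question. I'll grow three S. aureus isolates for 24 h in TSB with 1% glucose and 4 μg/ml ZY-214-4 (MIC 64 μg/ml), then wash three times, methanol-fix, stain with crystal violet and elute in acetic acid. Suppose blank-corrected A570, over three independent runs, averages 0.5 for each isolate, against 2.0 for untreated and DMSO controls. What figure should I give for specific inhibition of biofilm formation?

Let's put the arithmetic up first. We retain 0.5 out of 2.0, or a quarter of the control staining, and because DMSO matches the untreated wells, we have no solvent effect to remove.

Now we ask whether we simply grew fewer cells. To explain the whole drop, we'd need roughly a fourfold lower yield at 24 hours, from a dose that is one sixteenth of the MIC. Suppose we start at roughly ten million cells per ml and finish at a few billion. That is about eight doublings, or four to six hours at 30 to 45 minutes each. Even if the compound halved the growth rate, which would be a lot at this dose, we'd reach the plateau in eight to twelve hours. Nutrients and acid from the glucose then limit both cultures, leaving the treated one ample time to catch up. A small growth effect is possible, but a fourfold shortfall in all three isolates is unlikely.

Next we check whether the readout saturates. An absorbance of 2.0 is towards the top of the linear range on some plate readers. If the true value were 2.5, we'd get 80% instead of 75%, so any compression would be modest and would make our figure conservative. Reading a diluted eluate would settle that.

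So we report 100 × (1 − 0.5/2.0) = 75% inhibition of biofilm formation for each isolate, measured as crystal violet-stained biomass relative to the DMSO control after 24 hours at 4 μg/ml (1/16 MIC), with the spread across the three runs. A predominantly biofilm-specific effect is the likeliest reading. To support the word "specific" in print, we should show growth or total viable counts at that dose in the same medium, which we'd expect to be close to the control.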